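When a polarity protein is overexpressed locally in fly larval skin that otherwise lacks it, some adjacent cell rows clearly repolarise, and rows two cells away shift weakly. Similar distant shifts appear in larvae lacking the protein's binding partner, where adjacent rows respond slightly at most. Taking the farthest altered row as the signal's range therefore gives two cells, even where the partners cannot bind. In such mutant skin, your best bet is one cell.

The distant shifts are likely a nonspecific effect, independent of binding between the partners. However, the two mutants are not a like-for-like comparison, because they lack different genes and start from different polarity patterns. Stock background, sampling noise or misassigned rows could also produce the shifts and hide a weak relay.

Anyone claiming a longer range in mutant skin needs to score partner-lacking larvae, with and without the transgene, alongside the experiment. An equally large distant shift in this control means yours does not count as range, whereas a clearly larger experimental shift that tracks the intervening cells makes relay plausible.

1. Raise the signal-lacking and partner-lacking mutants, each with the driver alone and with driver plus transgene. Use one construct and matched backgrounds, ideally siblings.

2. Assign distances from cell outlines, since mutant rows are irregular. With tendon cells as the source, denticle rows 1, 2, 4 and 5 are adjacent, and rows 0 and 6 are two cells away. Row 3 lies between sources and is ambiguous.

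3. Score blind, calculating polarity per row and larva as (anterior-pointing − posterior-pointing)/(all denticles, including sideways ones). Five larvae per genotype is a workable start but may miss weak relay.

4. Confirm that the control's adjacent rows show no clear repolarisation, then compare row 0 with 1 and row 6 with 5.

5. To quantify any excess, first try (experiment − its baseline) − (control − its baseline), with a confidence interval across larvae. This assumes similar, additive nonspecific effects in both mutants. Count only excess in the direction the intervening row turns.

This pattern holds in abdominal segments of third-instar Drosophila lacking Dachsous or Fat, with sr.Gal4 driving the Dachsous ectodomain (denticles turn toward it) or Fat (they turn away) in tendons. Check before trusting distant shifts in other mutant tissues. In the adult abdomen, even adjacent mutant cells do not respond. In normal skin, polarity changes can spread beyond adjacent cells. Comparing against the driver-only mutant remains suitable for clear adjacent responses in larvae.

By default, run the partner-lacking control with its own baseline, and report the range as the unbroken run of cells responding clearly more than that control.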